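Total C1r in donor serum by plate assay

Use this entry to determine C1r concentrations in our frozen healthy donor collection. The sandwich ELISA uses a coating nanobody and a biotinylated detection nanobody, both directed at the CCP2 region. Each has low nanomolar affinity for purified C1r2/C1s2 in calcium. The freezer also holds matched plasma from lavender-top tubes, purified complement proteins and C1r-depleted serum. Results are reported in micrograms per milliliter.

1. Make the diluent from PBS, 0.05% Tween-20 and 0.5% BSA, including 1 mL of 0.5 M EDTA per 100 mL for a final 5 mM. Leave calcium out. This is the decisive step: almost all serum C1r is held with C1s and C1q in calcium-dependent C1, which probably shields the epitopes. Ordinary diluent can therefore give almost no signal. The affinity figures offer no protection, since they describe single binders without C1q.

2. Add 10 µL of serum to 990 µL of diluent. Keep the EDTA even if an equilibrium estimate says C1 should fall apart at 1:100, because dilution can be insufficient even without added calcium.

3. Continue diluting in that buffer to reach the calibrated range. A 50 µg/mL serum is still at 500 ng/mL after step 2.

4. Prepare purified C1r standards in the same diluent so that conditions match. For tetramer standards, multiply the mass by 0.52, since the remainder is C1s.

5. Incubate on the coated plate for two hours at 37 °C, wash, and detect. Pretreatment has no established benefit, so during setup compare direct loading with an hour in EDTA at 4 °C.

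6. Include serum and purified C1r, each with and without EDTA. Improvement in serum alone supports epitope exposure.

7. Check that matched EDTA plasma agrees with treated serum and that extra EDTA adds no signal. A discrepancy could mean incomplete release.

8. Verify that depleted serum and purified C1s read close to blank, because C1r binders sometimes recognize C1s.

9. Multiply readings by their dilution factors and confirm agreement. Recovering a spike does not prove that endogenous protein is accessible.

The evidence for this procedure is narrow and supports detection rather than full recovery, so complete steps 6 to 9 before reporting concentrations. Never use these dilutions to assay intact C1 or its activity.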